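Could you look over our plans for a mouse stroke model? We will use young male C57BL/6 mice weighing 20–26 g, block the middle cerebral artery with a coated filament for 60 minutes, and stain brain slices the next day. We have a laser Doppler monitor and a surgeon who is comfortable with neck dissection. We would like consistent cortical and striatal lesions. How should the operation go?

The usual approach closes the common carotid to deepen ischemia. However, about half of C57BL/6 mice lack the basilar connection to the posterior cerebral artery (PCA), which then relies on carotid flow. Even temporary closure can infarct their hippocampus and thalamus, roughly doubling the lesion.

Make three changes together. Keep the common carotid open to feed the PCA. Use a short coating, since a long one can block the PCA's origin. Temporarily tie the pterygopalatine artery, whose collateral flow otherwise leaves ischemia shallow and variable.

1. Pass a suture around the hyoid tip at the stylohyoid attachment and retract gently rostrally.
2. Ligate and divide the occipital artery. Retract the posterior digastric belly laterally to expose the pterygopalatine artery, avoiding nearby nerves.
3. Ligate the external carotid twice distally and divide between the ties.
4. Put a releasable tie on the pterygopalatine artery.
5. Tension sutures on the external carotid stump to control bleeding, and insert a 0.23 mm filament with a 1.5 mm coating.
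6. Advance until Doppler flow drops sharply, then secure the filament at the stump. Leave the common and internal carotids untied and unclipped.
7. After 60 minutes, withdraw the filament, close the stump, and release the pterygopalatine tie.

Flow should fall by over 80%. If it does not, check the filament position and the tie. Doppler over the middle cerebral territory cannot exclude PCA ischemia, so inspect posterior slices. Hippocampal or thalamic infarcts call for a check of coating length and carotid patency.

Calculate edema-corrected infarct percentage as 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume, and expect about a quarter of the hemisphere.

The supporting evidence is limited, and results elsewhere are mixed. Confirm lesion boundaries in a pilot, and use its variability to choose group sizes.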